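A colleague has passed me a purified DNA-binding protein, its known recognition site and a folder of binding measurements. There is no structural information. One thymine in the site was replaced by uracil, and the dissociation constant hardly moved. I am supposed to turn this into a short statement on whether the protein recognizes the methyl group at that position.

So far I can only say that the substitution has little net effect. A protein deprived of a methyl might distort the DNA and make up the energy another way. Support for that explanation is slim, so I should test it on this protein.

I need four duplexes of about 60 base pairs, with T:A, U:A, C:G or 5-methyl-C:G at the position. From replicate affinities I will work out RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], taking RT as 0.59 kcal/mol at 25 °C, and compare both with their errors.

I also need DNase I footprints of the end-labeled thymine, uracil and methylcytosine duplexes, each without protein and fully bound. The free lanes will show what the base change does by itself. Any further difference in the bound uracil lane means that its Kd belongs to another complex.

Rescue by methylcytosine with a native footprint would support recognition, without proving contact. Two null comparisons, specific binding and matching footprints would make an important contact unlikely. If neither cytosine duplex binds specifically, the question stays open.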